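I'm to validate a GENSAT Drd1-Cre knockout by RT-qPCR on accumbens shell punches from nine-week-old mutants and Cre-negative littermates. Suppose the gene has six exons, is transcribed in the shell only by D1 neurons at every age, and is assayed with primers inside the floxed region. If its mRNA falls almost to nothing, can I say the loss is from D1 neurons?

I'd be naming the affected cells after the marker used to target them. That goes wrong when a second population shares the marker and its contribution is mistaken for the first's. This driver can do that, removing a floxed mRNA from most shell D2 neurons too. For a gene expressed in both types, I'd need cell-by-cell comparisons with Cre-negative and germline-null tissue.

But D2 neurons must have the transcript before they can lose it, and ours never make it. Whatever disappears from these punches has to come from D1 cells. I'll run the usual assay, normalize to stable reference genes, compare with the littermates, and report such a fall as loss from shell D1 neurons.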